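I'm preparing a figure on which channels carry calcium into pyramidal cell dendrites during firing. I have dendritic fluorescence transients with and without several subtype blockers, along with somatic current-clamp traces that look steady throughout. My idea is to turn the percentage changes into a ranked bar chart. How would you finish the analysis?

Your only voltage record is somatic, and the dendritic spike can change independently. In proximal apical dendrites of mouse layer-5 cells, ML218 with NNC 55-0396 reduces its height, probably inflating the T-type estimate. N-type block prolongs it by withdrawing BK potassium current, boosting calcium. Evidence across labs is inconsistent, so test your cells by imaging voltage at your calcium site under every drug. Where spikes shrink, leave the contribution open. Where they widen early or calcium climbs, block BK first with 1 μM iberiotoxin, retest, and compute 1 − both/iberiotoxin. Meanwhile, plot unranked drug-sensitive fractions, noting possible spike changes.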